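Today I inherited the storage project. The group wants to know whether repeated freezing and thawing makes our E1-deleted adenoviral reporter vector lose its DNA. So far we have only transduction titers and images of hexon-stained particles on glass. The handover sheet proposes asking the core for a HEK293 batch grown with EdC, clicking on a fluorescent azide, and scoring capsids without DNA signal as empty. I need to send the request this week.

The producer line is what matters here: HEK293 cells don't usefully label adenoviral DNA with EdC. I would score nearly every capsid as empty before freezing anything. Opening the capsids wouldn't help, since there would be almost no label inside.

So I'll request 5-vinyl-2′-deoxyuridine (VdU), present from 4 hours after infection through harvest to cover the late DNA that is preferentially packaged. I also need acridine orange–6-methyl-tetrazine (AO-6MT), whose intercalation drives a reaction that conventional tetrazines fail to deliver.

First I should try up to 50 µM VdU on coverslips of the core's cells, checking that replication compartments stain and comparing infectious yield with untreated cultures.

Then I can fix and quench particles on polylysine, stain hexon in red, and apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Unlabeled particles stained alongside will set my cutoff.

Even then, a dark capsid might hold an unlabeled genome. I'll divide positive hexon spots by total hexon spots and interpret each thawed sample relative to the same batch before freezing.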